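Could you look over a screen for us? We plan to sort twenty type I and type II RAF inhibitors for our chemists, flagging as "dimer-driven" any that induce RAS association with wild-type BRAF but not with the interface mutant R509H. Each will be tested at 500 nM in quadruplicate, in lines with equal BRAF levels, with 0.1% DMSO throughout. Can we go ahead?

The usual objection would be low mutant expression, which your equal BRAF levels dispose of. What catches my eye is that every flag depends on the substitution changing nothing but its target. Residues often do double duty, so the effect of an unintended loss gets attributed to the intended one. In one bacterial kinase, swapping tyrosine for phenylalanine to prevent phosphorylation actually imitates it, probably by also breaking a contact between subunits.

In your screen, the unintended loss is affinity for the very compounds you're sorting. Those that barely fill wild-type BRAF at 500 nM could be flagged through low occupancy, sending your chemists after a false mechanistic distinction.

R509H costs type I inhibitors roughly four- to sevenfold in binding and spares type II, so no single control compound can validate it. First obtain wild-type and mutant Ki values for all twenty by tracer displacement, measuring the tracer's Kd on each protein. Then titrate in cells, going higher for weakened binders, and measure dimers too, since type II compounds can still induce them. Flag a compound only when binding holds up while dimers and response both disappear.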